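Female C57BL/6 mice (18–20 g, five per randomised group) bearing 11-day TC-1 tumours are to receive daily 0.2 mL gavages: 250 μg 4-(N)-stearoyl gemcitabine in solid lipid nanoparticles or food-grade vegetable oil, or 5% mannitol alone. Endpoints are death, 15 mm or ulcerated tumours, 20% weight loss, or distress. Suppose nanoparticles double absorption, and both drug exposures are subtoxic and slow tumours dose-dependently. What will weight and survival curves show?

Both formulations deliver the same gemcitabine prodrug, so the effect follows the amount absorbed. Could the oil itself make mice ill? The dose is about 10 mL/kg, at the upper end of customary gavage volumes, but it is digestible food supplying roughly 15% of daily calories. Mice generally compensate by eating less chow, so it should not bring them near the weight-loss or distress endpoints.

Weights should therefore stay steady or rise slightly in all groups, with tumour size or ulceration determining survival. The mannitol curve should fall first, the oil formulation's next and the nanoparticles' last, although with five mice per group, neighbouring curves may overlap.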